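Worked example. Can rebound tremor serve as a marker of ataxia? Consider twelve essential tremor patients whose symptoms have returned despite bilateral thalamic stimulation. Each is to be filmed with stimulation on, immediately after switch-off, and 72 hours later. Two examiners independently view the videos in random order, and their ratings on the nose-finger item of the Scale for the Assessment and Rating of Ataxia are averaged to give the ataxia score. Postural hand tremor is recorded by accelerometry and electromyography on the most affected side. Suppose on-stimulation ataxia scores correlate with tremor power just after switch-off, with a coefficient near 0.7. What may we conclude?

Let's write down what sits on each axis. On one we have postural tremor power just after switch-off. On the other we have a score labelled ataxia, taken entirely from the nose-finger item. That item grades kinetic tremor amplitude: zero for no tremor, one for under 2 cm, two for under 5 cm and three for over 5 cm, with four for inability to perform the movements. Dysmetria is scored separately, in the finger-chase item.

Could shared tremor content produce a coefficient as large as 0.7? If stimulation abolished these patients' essential tremor, we might argue that the remaining oscillation reflected something else. But we selected them because their symptoms have returned despite stimulation. A patient with worse tremor will tend to shake more while reaching with the device on, and more while holding a posture with it off. Two measures of tremor severity could readily share about half their variance, which is all that 0.7 requires. Independent examiners would both be scoring that same tremor, so their agreement cannot help us.

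We should also ask whether we have measured rebound. Power just after switch-off includes both the underlying tremor and any temporary overshoot. Underlying power can differ manyfold between patients, enough to dominate the correlation, so we need to express it relative to each patient's settled value at 72 hours.

We may conclude that patients with more kinetic tremor on stimulation tend to have more postural tremor just after switch-off. We cannot conclude that rebound marks ataxia, although a real link remains possible. To test it, we would relate the immediate-to-72-hour power ratio to signs less contaminated by hand tremor, such as gait, stance and heel-shin performance, while accounting for tremor severity on stimulation.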